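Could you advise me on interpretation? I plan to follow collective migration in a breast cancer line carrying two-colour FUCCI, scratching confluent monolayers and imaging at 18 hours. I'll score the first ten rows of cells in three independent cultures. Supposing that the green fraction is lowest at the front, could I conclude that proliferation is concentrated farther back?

Yes, that is a reasonable reading, though your assay resembles one that can mislead. Green merges S and G2, and a merged signal conceals things when its parts are distributed differently. In 3D invading strands, cells can replicate behind and slip forward in G2, so leaders may divide most despite low EdU, while green hides the contrast. Results there are mixed between labs, so check G2/S by rank if you ever move into gels.

Your cells are in a scratched monolayer, where S and G2 show no clear mismatch. Go ahead and plot the green fraction by row, treat each culture as one replicate, and report the conclusion for monolayers.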